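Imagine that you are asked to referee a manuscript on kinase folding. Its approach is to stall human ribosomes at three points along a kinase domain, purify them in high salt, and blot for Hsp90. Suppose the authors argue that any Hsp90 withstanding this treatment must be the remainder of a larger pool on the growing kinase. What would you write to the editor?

Ask what the Hsp90 is holding. With luciferase, washed human ribosomes keep a constant amount of Hsp70 as the chain lengthens, and its crosslinks lead to a ribosomal protein, eL24. Hsp90 may or may not do something similar, but these blots alone cannot exclude it. Above all, request chain-free 60S washed the same way. Ask also for markers of both subunits, Hsp90 per 60S at each length, and crosslink positions. Unchanging occupancy with purely ribosomal contacts would suggest background. Recommend revision, with acceptance depending on positive evidence of contact with the kinase.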